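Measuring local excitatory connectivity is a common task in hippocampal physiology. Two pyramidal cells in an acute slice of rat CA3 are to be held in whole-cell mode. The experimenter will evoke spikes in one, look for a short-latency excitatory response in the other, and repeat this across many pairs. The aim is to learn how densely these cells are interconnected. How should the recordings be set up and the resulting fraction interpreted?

Most connections between rat CA3 pyramidal cells go undetected in slices when the pipettes hold standard solution with ATP and GTP. Fewer than one pair in a hundred then seems connected, which is easily mistaken for sparse wiring or cut axons. Stable recordings offer no protection, because a silenced connection looks like an absent one. Prepare the internal without either nucleotide, and check for the gradual fading of responses that this can bring. Expect roughly four connected pairs per hundred, and report your measured fraction as a floor on the true connectivity.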